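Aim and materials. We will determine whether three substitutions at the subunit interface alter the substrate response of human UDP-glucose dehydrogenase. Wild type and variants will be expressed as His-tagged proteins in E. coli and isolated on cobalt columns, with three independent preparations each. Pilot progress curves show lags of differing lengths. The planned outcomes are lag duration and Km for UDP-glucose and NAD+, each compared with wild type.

Comparing these preparations directly could mistake differences in bound UDP-4-keto-xylose for differences in intrinsic kinetics. This host inhibitor creates a lag, elevates apparent Km and persists through routine washes, dialysis and gel filtration.

Every protein will therefore receive an on-column wash of 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, lacking glycerol, until the 260 nm signal subsides. After elution and dialysis, we will boil concentrated aliquots and quantify supernatant nucleotide as A262/9,820 (molar, 1 cm). Only batches with nearly zero nucleotide per subunit will enter the analysis, and wild type must show no lag. Failing batches will be washed longer.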